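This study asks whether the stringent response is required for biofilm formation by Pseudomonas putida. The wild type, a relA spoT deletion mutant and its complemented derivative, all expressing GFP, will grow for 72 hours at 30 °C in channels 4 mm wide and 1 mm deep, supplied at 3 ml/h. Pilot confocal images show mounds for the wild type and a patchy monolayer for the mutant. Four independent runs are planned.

The primary outcome will be biomass retained after a standard flush. Growth flow gives a wall shear stress of only about 1 mPa, so unattached cells may persist and make a severe defect appear partial in every run.

No universal flush setting exists. We will raise the flow stepwise in spare wild-type channels and fix a rate and duration that remove drifting cells and bring biomass to a plateau without tearing mounds. All channels will receive this treatment with complete medium at 30 °C, with ml/h and minutes recorded.

Matched fields will give the retained fraction, calculated as GFP biomass after flushing divided by biomass before. We will then restore 3 ml/h, apply SYTO 9 and propidium iodide, and score retained biomass, membrane damage and filamentation.

Interpretation requires an intact wild type, planktonic growth of the mutant in this medium, and flush-resistant biofilm in the complemented strain. Material that washes out will be reported as loosely associated cells. Only viable, retained patches will be described as reduced biofilm.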